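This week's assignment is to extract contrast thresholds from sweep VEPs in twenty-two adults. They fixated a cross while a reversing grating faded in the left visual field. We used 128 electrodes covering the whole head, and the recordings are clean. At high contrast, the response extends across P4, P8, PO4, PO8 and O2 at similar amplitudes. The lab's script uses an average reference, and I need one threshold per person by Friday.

Maps like these arise because a left-field stimulus drives the right hemisphere. Average referencing can cost sensitivity when a central grating produces a compact Oz peak amid shared posterior noise, which a small occipital reference would cancel. My response is broad and lateralized, however, so subtracting neighbors could remove much of it.

I will keep the average reference. As usual, I will average trials per step, z-score the reversal-frequency amplitude against surrounding bins, and read each threshold where sustained significance ends at the electrode that responds most clearly to high contrasts.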